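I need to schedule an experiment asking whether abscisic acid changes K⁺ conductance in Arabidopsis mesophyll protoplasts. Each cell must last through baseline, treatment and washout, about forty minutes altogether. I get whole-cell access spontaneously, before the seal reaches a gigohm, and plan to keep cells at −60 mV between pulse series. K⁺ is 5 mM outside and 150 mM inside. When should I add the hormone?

Your cells open before reaching a gigaseal. In that state, holding at −60 mV often produces a mounting inward current, which could mimic a hormone response and end the recording before washout.

Command 0 mV before contact, even though K⁺ channels stay open there. Let the current subside and level off, usually within ten minutes, and check resistance and access with small steps. Then record your baseline and add hormone, always spending 20–30 seconds at 0 mV between sweeps. Only one laboratory's experience supports this, so confirm stability with vehicle alone.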